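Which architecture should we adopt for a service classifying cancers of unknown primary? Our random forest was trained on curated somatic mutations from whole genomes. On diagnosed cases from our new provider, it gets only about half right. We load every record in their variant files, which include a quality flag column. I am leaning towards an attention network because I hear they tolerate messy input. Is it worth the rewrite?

Hold off, because attention networks, count-based networks and forests can all degrade on unfiltered calls. What looks like general messiness may be mostly one false substitution recurring in one context, which would bias any of them.

Keep your forest fixed and score the same cases with all records, then with passing records only. Next, build 96-class trinucleotide spectra for failed, passing and training calls, matched by tumour type. Look for a class inflated across unrelated cancers, and check whether its calls sit in single-base repeats.

Delete the flagged calls of each suspect class separately and rescore. Divide the accuracy gained by the gap between filtered and unfiltered accuracy. One class can account for around four-fifths, although that figure has limited support and your share may differ. Verify the winner on reserved cases, against deleting equally many failed calls from other classes. If nothing dominates, remove classes cumulatively.

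Run the service on fully filtered calls, and compare architectures on those. Any remaining deficit may reflect the caller or your patients' tumour biology.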